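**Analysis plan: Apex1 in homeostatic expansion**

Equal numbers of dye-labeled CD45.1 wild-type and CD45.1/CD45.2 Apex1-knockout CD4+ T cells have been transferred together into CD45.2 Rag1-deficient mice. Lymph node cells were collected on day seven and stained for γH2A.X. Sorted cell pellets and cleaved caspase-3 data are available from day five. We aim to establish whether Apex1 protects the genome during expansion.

The conventional first test would look for increased γH2A.X in knockouts. We instead predict a decrease, since normal expansion produces intense replication and repair signaling, which lost incision and poor cycling should weaken.

For each host, we will divide knockout median intensity by wild-type median intensity, expecting a ratio below one. Genome protection will be judged from aldehyde-reactive probe measurements of abasic sites in the pellets, together with cleaved caspase-3. Both should be higher in knockouts. Because findings elsewhere are mixed, we will verify the ratio's direction before interpreting it.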